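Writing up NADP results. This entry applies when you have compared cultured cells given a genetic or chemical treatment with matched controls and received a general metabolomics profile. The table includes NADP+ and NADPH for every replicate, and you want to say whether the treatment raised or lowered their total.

1. Withhold the claim, because unequal losses between groups can invert it despite replication. How often is unknown.
2. Check precursors and pathway partners, since contradictions signal trouble.
3. Harvest fresh cells regardless, as losses are permanent.
4. Stop enzymes with cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid.
5. After three minutes on ice, protect NADPH by adding 9 µL of 15% ammonium bicarbonate per 100 µL.
6. Spin cold and run freshly calibrated, targeted LC-MS that day to limit decay.
7. Confirm that each form's spike recovery matches across groups to exclude bias, then report summed moles per protein.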